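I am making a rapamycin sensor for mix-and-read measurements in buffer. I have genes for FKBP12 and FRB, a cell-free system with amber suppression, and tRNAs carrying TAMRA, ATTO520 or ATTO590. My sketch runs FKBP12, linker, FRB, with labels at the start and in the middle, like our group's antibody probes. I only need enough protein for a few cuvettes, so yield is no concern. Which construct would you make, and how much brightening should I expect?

Make FRB the first domain and use just one dye, at the N-terminus. FRB has four tryptophans to FKBP12's one, and quenching needs close contact. Omit the middle label even though you can spare the yield. It can lower the response, possibly because the dyes keep quenching each other after rapamycin binds.

1. Assemble a short tag with one amber codon, about eight flexible residues, FRB, about fifteen flexible residues, FKBP12 and a C-terminal purification tag. Start with ATTO520.
2. Read 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C (F0). Add 1 µM rapamycin and read after two minutes (Fsat), alongside a solvent control.
3. Read 0.5 nM sensor in 7 M guanidine hydrochloride with 100 mM DTT (Fden). The fraction of quenching released is (Fsat − F0)/(Fden − F0).
4. Titrate rapamycin and fit a four-parameter logistic curve.

Expect roughly 1.5-fold brightening. Fden/F0 may be several-fold, but that is only a ceiling. Evidence on second-dye placement is thin, so judge any alternative by Fsat/F0.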